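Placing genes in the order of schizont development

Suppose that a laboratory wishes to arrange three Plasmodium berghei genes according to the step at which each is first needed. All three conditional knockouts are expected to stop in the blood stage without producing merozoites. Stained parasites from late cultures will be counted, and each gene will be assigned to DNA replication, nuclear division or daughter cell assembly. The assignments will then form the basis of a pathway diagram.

The spots in a stained schizont arise as the parasite copies its genome and separates the copies within an intact nuclear envelope. By the end of segmentation, each genome has its own nucleus. Before then, a distinct spot of DNA need not be a distinct nucleus.

The choice of stain can therefore move a gene along the diagram. Among arrested pbsip2 knockout schizonts, the share with counts above ten can exceed a third with Hoechst yet reach only a few percent with Giemsa. The first figure suggests a block in assembly, and the second a block in division. Shared nuclei are the probable cause, although Giemsa may merge close neighbors.

Other mutants should be checked for this behavior. Count Hoechst foci and Giemsa nuclei blind, using identical bins, and report each against controls stained the same way. Measure DNA content separately by flow cytometry to detect any large replication defect. Confirm that the stains agree in segmented controls, then examine discordant mutants with an envelope marker or electron microscopy. Place a gene after nuclear division only when its mutant's DNA masses prove to be separately enclosed.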